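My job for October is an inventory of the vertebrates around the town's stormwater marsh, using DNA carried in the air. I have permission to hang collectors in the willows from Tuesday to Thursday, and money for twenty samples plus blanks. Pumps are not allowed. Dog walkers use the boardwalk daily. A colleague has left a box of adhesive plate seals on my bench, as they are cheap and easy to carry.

The seals would certainly hold dust, but I need clean amplicons. Their extracts tend to produce bands of several lengths, and I cannot count on a new kit, another lysis time or a cleanup to rescue them. The box goes back.

Surface and extraction are really one decision. Mine is dry sterile cotton with DNeasy Blood & Tissue, because switching either to paraffin gauze or to a different kit might halve my list. That expectation rests on slim evidence, and collector size and mounting may explain part of it. A few equal-sized pairs hung together would let me check.

I will fix twenty 7.5 cm squares to decontaminated steel rings, open to wind and falling dust, and freeze them at −20°C on Thursday. Each gets lysed whole for an hour, without beads, and eluted twice with 50 µL, with a five-minute wait before the first spin.

I need general vertebrate primers as well as mammal primers with a human blocker. I will start at 40 cycles, inspect a gel and pool triplicates. Dogs get their own tally. If the wildlife accumulation curve has not flattened, I will ask for more collectors.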